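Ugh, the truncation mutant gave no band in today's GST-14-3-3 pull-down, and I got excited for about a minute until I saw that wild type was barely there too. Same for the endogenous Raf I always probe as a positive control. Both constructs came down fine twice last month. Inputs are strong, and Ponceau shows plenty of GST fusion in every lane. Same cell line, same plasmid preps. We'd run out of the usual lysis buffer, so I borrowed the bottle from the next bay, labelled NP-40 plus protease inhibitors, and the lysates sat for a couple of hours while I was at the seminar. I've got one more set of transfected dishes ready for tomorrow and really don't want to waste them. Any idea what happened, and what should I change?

My bet is that your proteins were dephosphorylated in the lysate. The borrowed buffer lists no phosphatase inhibitors, it had two hours to act, and 14-3-3 needs phosphorylated sites to bind Raf and most other partners. Inputs would still look strong. Today's result says nothing about the truncation yet.

For tomorrow:

1. Make your usual buffer fresh, with protease inhibitors, 50 mM NaF, 10 mM beta-glycerophosphate and 5 mM sodium pyrophosphate, or a commercial phosphatase inhibitor cocktail. Vanadate alone won't protect phosphoserines.
2. Lyse on ice for 15 minutes, clear for 10 minutes at 4 °C, and go straight onto beads for one to two hours in the cold. Keep inhibitors in the washes.
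3. Snap-freeze half of each cleared lysate, so these dishes give you two attempts.

If you can, blot today's inputs beside last month's for Raf-1 phospho-Ser259. Lost phosphorylation with normal total Raf would confirm it. Also ask your neighbour for the recipe, since high salt or deoxycholate is the next suspect, and your own buffer fixes that too.

Should Raf still fail to come down despite being phosphorylated, suspect the GST-14-3-3, because Ponceau doesn't show activity. Test a fresh aliquot on untransfected lysate before thawing your reserve.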